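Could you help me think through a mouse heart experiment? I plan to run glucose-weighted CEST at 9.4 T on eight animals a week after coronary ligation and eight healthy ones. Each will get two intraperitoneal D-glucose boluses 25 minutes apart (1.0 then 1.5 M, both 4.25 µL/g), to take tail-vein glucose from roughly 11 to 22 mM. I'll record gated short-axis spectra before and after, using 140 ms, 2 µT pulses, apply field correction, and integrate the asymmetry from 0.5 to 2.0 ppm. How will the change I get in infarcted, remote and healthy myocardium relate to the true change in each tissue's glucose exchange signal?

You would expect the change in asymmetry to follow the change in glucose exchange signal in each region, since subtracting the baseline removes stable contributions from creatine and other tissue components.

What might undo that is direct water saturation. Your window starts only 200 Hz from water, 2 µT corresponds to about 85 Hz, and glucose shortens T2, broadening the water line. However, that broadening is symmetric about water, so it cancels when you subtract one side from the other. To mimic glucose, it would need either a miscentred spectrum or a T2 change large enough to rescale the baseline asymmetry. Field correction of both the before and after spectra deals with the first. As for the second, a few millimolar of extra tissue glucose adds roughly a few tenths per second to a transverse relaxation rate of around 40–50 per second. That change of about 1% barely rescales anything.

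Direct saturation does reduce sensitivity near 0.5 ppm, and the infarct's longer relaxation times will modestly alter its signal per millimolar of glucose. These effects scale a real response without creating one.

The straightforward reading therefore holds. Within measurement noise, your changes should track the true changes in glucose exchange signal in infarcted, remote and healthy myocardium, in both direction and approximate relative size, and you can compare them as glucose-weighted contrast.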